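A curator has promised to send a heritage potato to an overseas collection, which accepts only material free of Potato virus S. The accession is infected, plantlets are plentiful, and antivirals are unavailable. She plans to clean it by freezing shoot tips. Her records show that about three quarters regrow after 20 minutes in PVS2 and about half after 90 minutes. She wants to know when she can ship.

The usual approach is to schedule around the exposure with the best recovery, but those plants would probably fail the entry test.

Question 1. Which exposure should her schedule assume?

She needs one so long that only about 3–5% of frozen tips develop organized shoots. Even 90 minutes is too mild, since half still regrow. She should pilot 120, 135 and 150 minutes at 22°C, then commit a few hundred tips to whichever meets the target.

Question 2. Could she save effort with a very short soak, or by skipping the liquid nitrogen?

Neither is likely to deliver a clean plant. A short soak reduces recovery while leaving the infection, and an unfrozen tip keeps its virus even after a long soak. Extreme solution stress and freezing may jointly kill the last infected cells, though this explanation is unconfirmed.

Question 3. What date can she offer?

She can offer only a provisional one, at least six months after the main run. Every regenerant needs RT-qPCR at three months, and negatives need retesting after three further months in a greenhouse. The method has scant evidence behind it, so shipment must await those results.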